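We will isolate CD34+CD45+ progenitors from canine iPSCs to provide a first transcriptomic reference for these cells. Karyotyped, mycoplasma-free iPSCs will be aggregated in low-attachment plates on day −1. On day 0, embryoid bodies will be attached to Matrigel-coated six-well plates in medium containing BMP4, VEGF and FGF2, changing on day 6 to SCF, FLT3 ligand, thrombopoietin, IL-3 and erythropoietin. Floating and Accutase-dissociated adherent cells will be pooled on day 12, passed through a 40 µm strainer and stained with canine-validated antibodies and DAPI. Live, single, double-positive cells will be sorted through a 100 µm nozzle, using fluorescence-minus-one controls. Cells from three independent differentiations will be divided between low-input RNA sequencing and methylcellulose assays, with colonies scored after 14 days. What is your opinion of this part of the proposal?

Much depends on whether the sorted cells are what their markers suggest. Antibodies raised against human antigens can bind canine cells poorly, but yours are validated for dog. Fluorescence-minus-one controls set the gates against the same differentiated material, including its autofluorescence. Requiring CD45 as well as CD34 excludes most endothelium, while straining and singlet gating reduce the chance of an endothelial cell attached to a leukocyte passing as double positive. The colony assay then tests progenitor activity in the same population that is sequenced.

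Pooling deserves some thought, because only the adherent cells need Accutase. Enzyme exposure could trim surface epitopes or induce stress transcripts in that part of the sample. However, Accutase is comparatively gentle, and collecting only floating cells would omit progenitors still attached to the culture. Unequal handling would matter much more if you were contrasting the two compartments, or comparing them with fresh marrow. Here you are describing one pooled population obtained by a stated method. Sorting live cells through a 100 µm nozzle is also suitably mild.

All of this assumes that the population exists on the day you collect it. Is day 12 right for dog cells? Validated antibodies and fluorescence-minus-one controls cannot tell you, because they only establish where the gate belongs. Three differentiations would repeat the same mistimed harvest, and poor colony formation would not distinguish a missed window from a failed culture.

Allowing six days for the new cytokines to act sounds sensible, and only experimental results in this system say otherwise. Canine CD34+CD45+ cells emerge around days 6–7, just as the medium changes, and can be gone by day 9. Floating cells keep accumulating but become largely erythroid, so the wells can look productive while offering almost nothing to sort.

I would move the harvest to day 7, retaining floating cells at the day 6 medium change. Because evidence across lines is thin, first confirm the peak in yours by daily CD34/CD45 staining on days 5–9.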